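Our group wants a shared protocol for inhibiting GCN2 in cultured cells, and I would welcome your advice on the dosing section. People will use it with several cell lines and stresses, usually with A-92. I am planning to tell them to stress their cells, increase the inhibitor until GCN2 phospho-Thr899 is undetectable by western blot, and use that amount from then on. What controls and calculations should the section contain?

Change the stopping rule first, so that users read phospho-eIF2α alongside Thr899. In U2OS cells after UVC, roughly 5 µM A-92 blocks the eIF2α response with Thr899 still largely phosphorylated. Someone following your draft could carry on to 20 µM, where the drug itself elevates phospho-eIF2α. Different groups get different results on this, so require a check for each cell line, stress and schedule. I would give these instructions.

1. Treat stressed and unstressed cultures with vehicle or doubling concentrations of A-92, for example from 1.25 to 20 µM. Copy the planned experiment's timing, including the order of additions. Pretreatment could conceivably bring the two readouts into line, if the lingering band represents phosphate added before the drug acts.

2. Run GCN2 knockout or knockdown cells alongside, with and without stress. Some stresses engage PERK, PKR or HRI, which share the Ser51 site on eIF2α.

3. Blot for phospho-Thr899, total GCN2, phospho-Ser51 and total eIF2α, using unsaturated exposures.

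4. Calculate R as phospho-Ser51 divided by total eIF2α. Subtract the R of unstressed vehicle cells from the R of each stressed sample to obtain its rise. Divide the rise with drug by the rise with vehicle to obtain the fraction remaining.

5. Aim for a fraction near zero when the response depends wholly on GCN2. When other kinases contribute, aim for the level in stressed GCN2-deficient cells.

6. Exclude concentrations that increase R in unstressed cultures.

7. Record whether Thr899, relative to total GCN2, declines over the same concentrations as R.

Close the section with the selection rule. Where the signals track each other, users may dose by either. Where Thr899 persists, they should begin with the smallest concentration that satisfies steps 5 and 6, and should not raise it to erase that band.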